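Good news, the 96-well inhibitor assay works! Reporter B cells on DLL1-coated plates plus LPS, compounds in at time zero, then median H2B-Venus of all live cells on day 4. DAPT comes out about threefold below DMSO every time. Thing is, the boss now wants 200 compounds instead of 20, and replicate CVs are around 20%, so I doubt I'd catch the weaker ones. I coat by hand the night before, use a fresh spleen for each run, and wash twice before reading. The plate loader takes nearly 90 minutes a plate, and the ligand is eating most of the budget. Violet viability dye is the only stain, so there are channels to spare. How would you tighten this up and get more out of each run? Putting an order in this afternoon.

I'd order CellTrace Far Red and anti-CD138 first. H2B-Venus is diluted by division, and in LPS cultures, cells becoming plasmablasts are more often dim even at the same division number. Your day 4 median therefore mixes Notch activity with proliferation and differentiation. Comparing Venus in CD138-negative cells within the same division peak should reduce the noise. Record division and the CD138-positive fraction too, since compounds that block either process can keep cells bright and mask inhibition, while those that promote differentiation could look like hits.

Then I'd make these changes:

1. Titrate the ligand twofold down from your current concentration and use the lowest dose giving about 80% of the maximum response. Buy one lot, and add high-binding half-area plates to halve consumption. Coat from one master mix with a multichannel, spin briefly and seal, since uneven coating is another likely source of scatter.
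2. Compare days 2, 3 and 4 on that pilot plate. An earlier read means less division, differentiation and death, provided the DAPT window holds.
3. Pool purified B cells from several spleens and freeze aliquots, checking once that they respond after thawing. This reduces variation between runs.
4. Drop the washes. Stain in the well with titrated anti-CD138 (PE-Cy7 fits), then add EDTA to about 5 mM with DAPI in place of the violet dye, mix well and read. Order counting beads for a toxicity readout too.
5. Collect only 2,000 to 3,000 cells in your analysis gate per well in high-throughput mode, which should bring a plate down to roughly 30 minutes, depending on the loader. If it stays slow, barcode four plates with anti-B220 or anti-CD45 in different colors, wash and pool them.
6. Scatter eight DMSO and four DAPT wells across each plate, with a couple of uncoated wells, and normalize within plates. Check your old data for edge effects, and fill the perimeter with PBS if you find them.

A threefold window with 20% CVs on both controls gives a Z' of about -0.2, whereas 10% gives 0.4, so aim for that before screening. Then run all 200 at one concentration, typically 10 µM, in two independent runs with different layouts. That takes three to five plates per run, leaving ligand for dose responses on the best 20 or so. Confirm those by Hes1 or Dtx1 qPCR.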